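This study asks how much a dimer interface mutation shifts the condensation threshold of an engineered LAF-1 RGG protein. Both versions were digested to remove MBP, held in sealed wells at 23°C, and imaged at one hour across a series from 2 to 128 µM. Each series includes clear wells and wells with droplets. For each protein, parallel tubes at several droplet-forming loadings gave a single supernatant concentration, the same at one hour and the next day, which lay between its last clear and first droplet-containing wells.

**Choice of time point.** We will use the one-hour images. Such early scoring misleads when a weakly interacting construct stays supersaturated for many hours after digestion, so that wells destined to condense look clear. That situation calls for comparing sealed samples at 12 hours or later. Here, the supernatant concentration of each protein, including the mutant, is independent of loading and unchanged overnight. The clear wells lie below that concentration, so they are undersaturated and a longer imaging series is unnecessary.

**Scoring.** A well will count as positive if it contains round droplets. Fibrils and irregular aggregates will be recorded separately, and cleavage will be verified by gel.

**Estimates.** For each protein, we will report the interval from the highest negative well to the lowest positive well. The mean supernatant concentration will serve as the estimate of its saturation concentration.

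**Comparison.** The mutation's effect will be the mutant saturation concentration divided by that of the parent, with uncertainty estimated from the parallel tubes. Buffer, temperature and incubation time will accompany every value.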